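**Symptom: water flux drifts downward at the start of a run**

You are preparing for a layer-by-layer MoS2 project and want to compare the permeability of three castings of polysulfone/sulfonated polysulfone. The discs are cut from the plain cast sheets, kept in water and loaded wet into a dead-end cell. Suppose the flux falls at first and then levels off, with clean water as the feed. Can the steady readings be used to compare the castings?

Yes. An early decline that levels off is the usual sign of a polymer membrane compacting under pressure. Wet handling becomes a problem when this support carries a dipped MoS2 multilayer that has never been dried, because part of that film can peel off in water. These discs are plain support, so they have no film to lose. Keep them wet, precompress at 60 psi until the flux is steady, and compare the three castings by their permeability at 40 psi.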